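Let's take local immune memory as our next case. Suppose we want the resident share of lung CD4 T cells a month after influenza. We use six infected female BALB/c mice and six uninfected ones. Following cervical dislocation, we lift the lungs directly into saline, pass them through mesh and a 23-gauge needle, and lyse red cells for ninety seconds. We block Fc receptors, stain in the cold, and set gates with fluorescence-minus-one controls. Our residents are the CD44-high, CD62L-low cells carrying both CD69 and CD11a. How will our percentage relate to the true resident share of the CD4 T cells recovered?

Let's follow a CD4 T cell sitting in a lung capillary when the circulation stops. Nobody flushes it out, so it lands in our saline alongside the tissue cells. Could we mistake it for a resident? It carries CD11a and may be CD44-high and CD62L-low, but it very probably lacks CD69. As a rough illustration, if half our cells came from blood and 2% of those passed every gate, we would add one percentage point. That matters against the sparse residents of uninfected lungs, but little after influenza. Otherwise our cell joins the denominator, where it belongs, since we asked about recovered cells.

Next it is squeezed through mesh and needle, meets ATP and NAD from broken neighbours, and spends ninety seconds in lysis buffer. It may shed CD62L within minutes. However, displaying new CD69 takes stimulation and roughly an hour or more of warmth. With no warm digestion and with cold staining, it has little opportunity.

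Now let's follow a true resident beside an airway. The virus was cleared weeks ago, so acute activation has largely subsided, and its CD69 mostly reflects tissue retention. It keeps both CD69 and CD11a through our brief preparation. Some resident neighbours lack CD69, so we will miss that minority.

Our percentage should therefore reasonably approximate the resident share of the recovered CD4 T cells, and be clearly higher after infection, with little inflation from blood. It describes our suspension, which need not have the same composition as the intact lung.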